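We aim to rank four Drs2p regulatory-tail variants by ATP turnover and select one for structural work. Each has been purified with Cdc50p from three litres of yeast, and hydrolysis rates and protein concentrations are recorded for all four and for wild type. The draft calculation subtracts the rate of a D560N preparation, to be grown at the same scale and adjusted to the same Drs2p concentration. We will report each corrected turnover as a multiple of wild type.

The reference preparation will be changed to E342Q before any turnover is calculated. D560N, which lacks the phosphorylated aspartate, yields very little of either subunit because both are poorly expressed. Bringing it to matching concentration could raise contaminating activity by roughly 1/r, where r is its yield per litre relative to wild type. Subtracting that rate would understate turnovers and distort their ratios. E342Q blocks dephosphorylation while preserving Cdc50p binding and yield.

The deficit is known only qualitatively, so we will check our own strains. We will immunoblot both subunits at equal membrane protein, estimate r from culture-matched pilot eluates against serially diluted wild type, and grow 3/r litres.

Each sample will then be measured with and without phosphatidylinositol-4-phosphate, with phosphatidylserine throughout. The difference, divided by moles of complex, gives the lipid-stimulated turnover used for ranking. Unstimulated rates will be reported separately per volume of equivalently prepared eluate.

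Ranking will proceed once E342Q shows normal subunit amounts, wild-type background, no lipid stimulation and no complementation of a drs2 deletion.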